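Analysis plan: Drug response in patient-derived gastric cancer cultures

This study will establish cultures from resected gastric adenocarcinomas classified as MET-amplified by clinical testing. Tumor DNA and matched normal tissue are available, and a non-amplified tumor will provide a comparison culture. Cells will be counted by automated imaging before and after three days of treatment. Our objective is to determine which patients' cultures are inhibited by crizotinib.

Rationale. Familiar MET-amplified human lines signal without hepatocyte growth factor (HGF), but fresh cultures cannot be assumed to do so. Amplified cells may need this ligand even when given serum, EGF and insulin. Testing only in standard medium could therefore misclassify barely growing cultures as insensitive.

1. Derivation. Most of each digest will receive 250 ng/mL recombinant human HGF from first plating, and the remainder will receive none. The starting medium will be DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin, subject to its suitability for gastric cells.

2. Copy number. Tumors and early passages will undergo MET qPCR, normalized to a reference gene and normal tissue. Declines will be flagged as possible overgrowth or amplicon loss.

3. Ligand dose. Because the initial concentration is not optimized, we will bank cells and then identify the minimum that retains proliferation and amplification.

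4. Primary comparison. All cultures will receive vehicle or 500 nM crizotinib, each with and without HGF, for three days. Doublings will equal log2(final count/starting count). The drug effect will be vehicle doublings minus treated doublings at the same HGF concentration.

5. Evaluability. Any comparison whose vehicle control fails to grow will be reported as unevaluable and never as resistant.

6. Interpretation. Growth gained with HGF and abolished by crizotinib will indicate ligand dependence. Comparable growth in all four arms will indicate MET independence. Inhibitable growth without HGF will suggest autocrine or constitutive signaling, and those cultures will continue unsupplemented because HGF may reduce sensitivity. Phospho-MET will be measured to verify activation and inhibition.

Limitations. Support comes from limited mouse mammary work, and findings across laboratories are inconsistent. Derivation in HGF may also select for dependence. We will check whether the requirement applies here by comparing both derivation arms wherever they yield cells.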